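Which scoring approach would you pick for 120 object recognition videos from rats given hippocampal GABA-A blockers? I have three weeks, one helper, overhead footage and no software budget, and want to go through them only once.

I'd score them by hand in BORIS, which is free and timestamps every keypress, so one viewing gives you durations, bouts and time bins. Assuming about ten minutes of footage each, budget 30 to 40 hours between you.

Use keys for left and right object exploration, defined as the nose pointing at the object within 2 cm, excluding sitting on it. Add keys for immobility, wet dog shakes, twitching, wild running and convulsions, because GABA-A blockers can cause seizure activity that may masquerade as poor memory. With ventral picrotoxin, even "subconvulsive" doses can set most rats shaking and reduce sampling. This varies between labs, so check every rat. Overhead footage can miss facial twitches, so check the testing notes too. For locomotion, which these drugs can also change, run the files through the free ezTrack.

Spend the first two days coding filenames and practising on pilot clips. Fix your exclusions then, for example convulsive seizures or under ten seconds of sampling. Split the videos by rat, balancing treatments between scorers, and stay blind to drug and novel side. Both score the same 20 videos, half at the start, aiming for an intraclass correlation around 0.9.

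Calculate novel minus familiar time over their total for a preset window, such as the first three minutes, and report sampling time and seizure signs alongside it. Check whether any deficit tracks either before attributing it to memory.

DeepLabCut is better only if you already have a working model or expect many more cohorts, since training and validation could swallow your three weeks.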